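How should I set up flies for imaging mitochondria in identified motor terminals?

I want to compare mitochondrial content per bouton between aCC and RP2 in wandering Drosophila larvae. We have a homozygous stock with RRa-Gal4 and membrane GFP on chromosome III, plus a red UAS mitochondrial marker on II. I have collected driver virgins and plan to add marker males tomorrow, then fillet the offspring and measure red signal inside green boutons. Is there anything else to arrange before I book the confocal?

**Best answer**

Arrange for the larvae to inherit the driver from both parents. Tomorrow's cross gives them one copy of the driver-GFP chromosome, which I will call D. By third instar, one copy generally reveals only aCC, on muscle 1. Two copies add RP2, with terminals on muscles 2, 9 and 10. Your present plan could leave you without any RP2 outlines to measure.

Calling the mitochondrial marker U, I would proceed as follows.

1. Cross each line to a second- and third-chromosome double balancer stock. Combine the progeny to get U and D into the same balanced flies, then intercross to establish U/U; D/D.
2. Mate those flies to D/D. All offspring will be U/+; D/D.
3. If balancers persist, use ones you can reject in larvae, such as fluorescent CyO and TM6B with Tubby. Avoid simply backcrossing unmarked F1 flies to the driver, since only a quarter of their offspring have the right genotype.
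4. Use D/D larvae without U to measure red background, so that GFP dosage matches.
5. Stain a pilot batch for GFP and HRP at your planned age and rearing temperature. Find RP2 posterior to aCC in the nerve cord, and record the fraction of hemisegments with green terminals on each of the four muscles.
6. Confirm that the red marker is expressed in each neuron. Measure both cells in the same two-copy animals, using only boutons you can trace to one or the other, because these muscles have several inputs.

Do the pilot before booking long sessions. The dosage effect comes from qualitative imaging of one stock, and other labs' results are mixed. Tomorrow's cross would make a useful one-copy comparison, although absent GFP would not prove that RP2 lacks Gal4, since reporter dosage changes too. Don't count on a warmer incubator or antibody amplification as a substitute unless you have tested it.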